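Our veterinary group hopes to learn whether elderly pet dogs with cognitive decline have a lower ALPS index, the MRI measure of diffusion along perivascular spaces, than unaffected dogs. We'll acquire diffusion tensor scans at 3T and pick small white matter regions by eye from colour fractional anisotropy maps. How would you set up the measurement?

Measure each dog two ways. In older people, that placement can run about 0.1 above one avoiding strongly unequal radial diffusion, despite similar anisotropy. Dogs are untested, so look for it.

On duplicate maps, blacken voxels with a middle-to-smallest eigenvalue ratio over 1.8. Place regions blind on both maps, avoiding the duplicate's black voxels. If your ordinary regions contain almost none of those voxels in either group, keep them. Otherwise report both indices, with the masked one as a sensitivity analysis unless multi-fibre modelling locates left–right fibres mainly in the blackened voxels.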